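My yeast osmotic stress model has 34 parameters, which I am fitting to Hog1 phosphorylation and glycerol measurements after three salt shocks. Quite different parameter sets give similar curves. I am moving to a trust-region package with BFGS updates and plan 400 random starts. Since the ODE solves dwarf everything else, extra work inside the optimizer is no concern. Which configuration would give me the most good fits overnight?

Select the two-dimensional subspace option, which minimizes the local quadratic over the gradient and Newton directions within the trust radius. Even with free algebra, the full exact option usually produces fewer successful starts per gradient evaluation. BFGS curvature is imperfect, and exact steps probably inherit more of its mistakes.

Not every lab sees this, so give both options the same trial starts. Count runs within two negative log-likelihood units of the overall best, and divide by gradient evaluations spent. Inspect both numbers, and keep the subspace unless it clearly loses.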